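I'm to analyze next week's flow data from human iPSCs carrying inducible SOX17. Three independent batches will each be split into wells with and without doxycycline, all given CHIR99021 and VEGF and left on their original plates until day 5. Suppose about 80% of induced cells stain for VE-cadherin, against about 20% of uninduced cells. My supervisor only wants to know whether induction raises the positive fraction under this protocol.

When would a single culture setup mislead me? It could if I were ranking factors or rejecting a low scorer, since an unsuitable base medium or a lack of replating can hide a factor's ability to make endothelium. Here, though, most induced cells would already be positive, and the question concerns this protocol alone. The matched wells answer it directly. I'll subtract the uninduced percentage from the induced one within each batch, run a paired t-test across the three batches, and report the mean difference with its confidence interval.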